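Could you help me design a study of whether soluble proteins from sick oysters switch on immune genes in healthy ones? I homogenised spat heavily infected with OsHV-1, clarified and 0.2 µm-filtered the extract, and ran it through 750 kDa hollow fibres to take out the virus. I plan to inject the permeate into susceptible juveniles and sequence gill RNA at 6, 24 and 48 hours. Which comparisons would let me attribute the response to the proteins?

Refilter at 500 kDa and test that permeate for infectivity before sequencing anything. Despite the virion's size, 750 kDa fibres can pass roughly a twentieth of the virus, enough to kill injected oysters about as effectively as the original extract. Your expression profiles could therefore reflect infection.

Calculate genomes per injection by qPCR, then compare survival after injecting new permeate, original extract or seawater. Evidence for 500 kDa is limited, so go tighter if infectivity persists. Once it clears, compare expression against identically processed healthy tissue, checking recipients for viral replication.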